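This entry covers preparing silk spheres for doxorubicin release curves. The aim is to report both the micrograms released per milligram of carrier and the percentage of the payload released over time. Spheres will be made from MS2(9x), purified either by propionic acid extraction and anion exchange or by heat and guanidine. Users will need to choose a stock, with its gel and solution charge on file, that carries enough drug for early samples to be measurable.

1. Take the acid-purified stock first, even if the file lists it as less negative. Its spheres are about twice as negative as heat/guanidine spheres and take up roughly 1.7 times as much doxorubicin. Solution charge therefore points the wrong way, and gels show no difference.

2. Test for nucleic acid with a dye or A260/A280. The higher uptake probably reflects altered packing, but this route includes no DNase, and nucleic acid would bind the drug too. If any is present, try nuclease, remove the fragments, and check whether the higher uptake remains.

3. Combine one volume of 10 mg/ml silk with ten of 2 M potassium phosphate, pH 8, and leave for 2 hours at room temperature. These are the conditions to which the loading gain applies.

4. Dialyze overnight against water to remove the phosphate. Dialyze any portion intended for zeta potential against 10 mM NaCl instead. Charge measured at this stage is a useful first guide among spheres of the same silk.

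5. Incubate 1 mg of spheres overnight in 1 ml of aqueous doxorubicin at 25 µg/ml, then pellet them and assay the supernatant to find how much drug remains free.

6. Calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. Do this for every preparation. The expected gain rests on one batch, and a borrowed loading value can distort every percentage on the curve.

7. Move the spheres into release medium and sample over time, because uptake does not tell you how readily the drug leaves. Include drug removed in earlier samples in the cumulative total.

8. Divide cumulative drug released by sphere mass to obtain µg/mg. Divide that by the loading and multiply by 100 for percent released. Report both curves with the loading measured on that same preparation.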